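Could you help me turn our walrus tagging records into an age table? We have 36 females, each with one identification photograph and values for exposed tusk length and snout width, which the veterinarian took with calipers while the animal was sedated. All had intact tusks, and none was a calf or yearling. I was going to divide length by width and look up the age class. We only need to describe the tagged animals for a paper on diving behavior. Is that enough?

Yes, go ahead with that calculation. Tusk ratios make animals seem too young when lengths are read from a picture in which the tusk leans toward or away from the camera. That is the circumstance in which you would hunt through video for a squarer view. Your veterinarian put calipers on the animals themselves, so camera angle never entered these numbers, and one photograph is plenty for identification.

First, confirm that both measurements use the same units, and divide tusk length by snout width.

Next, give each female the oldest class whose lower limit she reaches. The limits are 0.10 for age 2, 0.27 for age 3, 0.45 for ages 4–5, 0.65 for ages 6–9, 0.94 for ages 10–15 and 1.27 for anything older.

Finally, tabulate the counts and list each animal's ratio beside her class. Describe the ages as estimates, since tusk growth varies and neighboring classes overlap, notably 4–5 and 6–9. You have no reason to adjust them upward or add a warning about viewing angle.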